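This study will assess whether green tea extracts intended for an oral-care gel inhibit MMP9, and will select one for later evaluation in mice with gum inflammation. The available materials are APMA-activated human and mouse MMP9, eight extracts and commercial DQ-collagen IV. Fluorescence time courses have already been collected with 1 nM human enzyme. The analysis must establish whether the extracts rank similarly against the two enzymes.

Fluorescence arises when cleavage relieves dye quenching. Because this collagen is human, mouse MMP9 at 1 nM is expected to give blank-level readings even when active, leaving inhibition undefined. That expectation has limited support and will be checked in extract-free wells.

Both rankings will therefore come from DQ-gelatin (25 µg/ml, 30 minutes), starting with 0.25 nM human or 1 nM mouse enzyme. We will calculate 100 × [1 − (inhibited − blank) / (uninhibited − blank)] only where uninhibited signal clearly exceeds the blank. The existing collagen results will describe human MMP9 alone.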